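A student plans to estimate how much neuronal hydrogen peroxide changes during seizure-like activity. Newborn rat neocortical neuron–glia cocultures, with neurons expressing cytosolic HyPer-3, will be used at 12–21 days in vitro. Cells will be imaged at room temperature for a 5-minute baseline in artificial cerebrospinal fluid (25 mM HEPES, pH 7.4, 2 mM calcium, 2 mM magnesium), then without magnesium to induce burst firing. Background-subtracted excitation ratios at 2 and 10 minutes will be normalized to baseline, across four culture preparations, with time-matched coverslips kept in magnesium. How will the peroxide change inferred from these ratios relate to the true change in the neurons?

The obvious reading is that the HyPer-3 excitation ratio, roughly 490 nm over 420 nm, rises with peroxide, so its change from baseline reports the peroxide response. Taking a ratio corrects for expression level, and the time-matched coverslips account for drift.

However, HyPer-3 is built on a circularly permuted yellow fluorescent protein whose ratio also depends strongly on pH. Acidification lowers it even when peroxide is constant. Burst firing acidifies neuronal cytosol, through proton entry coupled to calcium extrusion and through increased metabolism, by roughly 0.1 to 0.3 units over minutes. That could lower the ratio by roughly 15 to 45%, enough to rival the response to a modest rise in endogenous peroxide. The 25 mM HEPES buffers the bath without clamping cytosolic pH, and the coverslips kept in magnesium do not undergo the same bursting, so they cannot correct for it.

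The student should image sister cultures expressing a matched, peroxide-insensitive version of the sensor, such as a SypHer variant, under the same protocol and use them to correct for pH. Alternatively, the largely pH-insensitive HyPer7 could be used.

As planned, the ratios will underestimate any true rise in peroxide, probably at both 2 and 10 minutes. They could even stay flat or fall while peroxide is increasing, and the size of the shortfall cannot be recovered from these recordings alone.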